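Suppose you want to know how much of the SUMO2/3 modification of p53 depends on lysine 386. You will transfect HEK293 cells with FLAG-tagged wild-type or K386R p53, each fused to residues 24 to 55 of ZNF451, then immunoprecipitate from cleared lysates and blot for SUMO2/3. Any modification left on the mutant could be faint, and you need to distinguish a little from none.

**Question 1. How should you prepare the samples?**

Start without MG132, and add it only if a pilot shows that it helps. Although it is a natural choice for protecting conjugates, 20 µM for 4 hours reduces the SUMO2/3 signal on the wild-type fusion recovered from cleared HEK293 lysates, with no significant change in total fusion. A weakened signal could make partial dependence on lysine 386 look complete.

Run the pilot on both constructs:

1. Treat matched dishes with MG132 or vehicle.
2. Lyse half of each sample in your standard buffer and half in hot SDS, since clearing a standard lysate discards any insoluble conjugates.
3. Dilute the SDS, immunoprecipitate, and blot for SUMO2/3 and FLAG.
4. Divide each SUMO2/3 signal by its FLAG signal.

Keep the drug if it increases the ratio. Change to hot SDS if the ratio drops only in standard buffer. Omit the drug if the ratio drops with both methods or stays level.

**Question 2. Which control shows that the module is responsible for the modification?**

Use a fusion with four residues changed to alanine in each of the module's two SUMO-interacting motifs. Altering only the first motif suppresses activity in purified reactions, but either single mutant is still modified in cells. Confirm the double mutant by immunoprecipitation, because a lysate blot can overlook faint conjugates.

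**Question 3. Is leaving out MG132 sure to give the best signal?**

No. It gives a stronger signal for the wild-type fusion under the conditions above, but proteasome inhibition does not behave alike in every lab, and K386R need not respond as wild type does. Where the proteasome is removing the conjugates, MG132 is the right choice. Hot SDS, for its part, will recover a hidden pool only if there is one. Process both constructs identically, and compare them without MG132 unless your pilot shows that it raises the ratio.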